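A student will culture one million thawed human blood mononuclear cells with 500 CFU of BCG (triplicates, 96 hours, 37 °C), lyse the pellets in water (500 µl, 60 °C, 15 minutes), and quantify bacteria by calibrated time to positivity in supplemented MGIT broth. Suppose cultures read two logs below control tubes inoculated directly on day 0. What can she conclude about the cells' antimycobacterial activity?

A two-log drop from 500 CFU leaves the equivalent of about five, so I want to know what could remove 99% of the signal while the controls looked fine. The day 0 tubes go straight into MGIT, which means they never experience harvesting or lysis.

Could BCG remain trapped in cells or be lost with the supernatant? Water disrupts mononuclear cells well, and bacteria in transferred debris can still grow. Pelleting may lose some, but I would not expect anything near 99%.

The temperature worries me much more. Holding 500 µl at 60 °C for 15 minutes approaches pasteurization, and BCG is derived from Mycobacterium bovis, which pasteurization is meant to kill. That small volume should warm within a few minutes, leaving time for, roughly, two logs of killing or considerably more. Injured survivors would also recover slowly, and the calibration would read their longer time to positivity as still fewer bacteria. Heating could therefore explain the whole difference even if the cells did nothing, whereas a net 99% kill by thawed mononuclear cells in four days would be surprising.

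I think she can conclude nothing about antimycobacterial activity from this result, because the drop most likely reflects heat killing during lysis. She should repeat the experiment with room-temperature sterile water, check recovery by processing BCG with cells at time zero, and include cell-free 96-hour cultures harvested identically. Comparing heated and unheated aliquots of BCG would show how much the original treatment destroyed.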